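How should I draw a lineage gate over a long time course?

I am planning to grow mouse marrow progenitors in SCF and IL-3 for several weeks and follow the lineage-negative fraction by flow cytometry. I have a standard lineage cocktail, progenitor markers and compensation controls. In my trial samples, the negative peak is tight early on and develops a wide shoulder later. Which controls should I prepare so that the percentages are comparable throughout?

Best answer: Take the boundary from an isotype tube. Mast cells usually dominate these cultures by weeks three to four, and they bind antibodies nonspecifically, apparently through their granules. A fluorescence-minus-one (FMO) control shows only autofluorescence and spillover, so it makes that shoulder look lineage-positive. If mast cells are most of the culture and half cross the line, you lose tens of percentage points.

For every condition and age, prepare a full stain, an FMO, and a complete panel with each lineage antibody exchanged for a control of identical isotype, fluorochrome and concentration. Give all three heparin with Fc block before staining. Use the lowest dose that pulls the isotype signal near the FMO without dimming fresh marrow positives. Gate above the isotype shoulder, even if you have no heparin.

The evidence comes from one culture system and is qualitative, so include a heparin-free isotype tube and give FcεRIα its own channel. The shoulder should be FcεRIα-positive and smaller with heparin. If it isn't, look at dead cells, excess antibody and compensation. Report FcεRIα-positive and FcεRIα-negative lineage-negative cells separately.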